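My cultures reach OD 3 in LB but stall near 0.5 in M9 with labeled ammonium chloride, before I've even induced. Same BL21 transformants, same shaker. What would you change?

I'd first add trace metals and adapt the cells with an M9 starter. Iron shortage and an abrupt move from LB are common causes, though a repeatable plateau also warrants checking the recipe.

1. Add a trace metal mix providing 10 to 50 µM iron, plus 1 mg/L each of thiamine and biotin. Confirm you have 2 mM magnesium sulfate and 0.1 mM calcium chloride, added after autoclaving.
2. Check for 1 g/L ammonium chloride and 4 g/L glucose, sterilized separately. Around 1 g/L glucose would run out near your plateau.
3. Grow a daytime LB culture, dilute it 1:100 into M9 overnight, and start the main culture at OD 0.05 to 0.1. Expect doubling to take an hour or more.
4. Measure the pH at the stall. If it's near 6 or below, remake the salts at pH 7.4, checking the phosphate hydrate, and fill baffled flasks only a fifth full.

To find the culprit quickly, split a stalled culture and add metals, glucose, magnesium or unlabeled ammonium chloride separately, then see which resumes. If none does, compare with empty vector, since leaky expression would call for pLysS or tighter repression.

As a fallback, grow in LB to OD 0.7, pellet, wash, and resuspend in a quarter volume of labeled M9. Induce after an hour's recovery.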